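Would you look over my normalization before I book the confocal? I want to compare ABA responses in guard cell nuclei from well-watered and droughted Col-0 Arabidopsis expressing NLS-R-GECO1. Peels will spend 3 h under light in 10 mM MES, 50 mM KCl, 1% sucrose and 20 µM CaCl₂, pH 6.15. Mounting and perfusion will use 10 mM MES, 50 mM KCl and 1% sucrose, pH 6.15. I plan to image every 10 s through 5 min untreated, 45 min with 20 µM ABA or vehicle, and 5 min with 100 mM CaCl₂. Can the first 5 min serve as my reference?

Yes, use those 5 min in the usual way. The untreated period becomes a poor reference when Arabidopsis peels are perfused with opening buffer that still contains its 20 µM CaCl₂. Guard cell nuclei then show Ca²⁺ fluctuations before any ABA arrives, which unsettles the baseline and makes later peaks hard to attribute. Those fluctuations depend on the added calcium. Your peels have it while the stomata open, but your mounting and perfusion solution contains none, so that source of background is absent from your baseline.

For each nucleus, average the fluorescence over the first 5 min to obtain F₀, and convert every frame to (F − F₀)/F₀. Your closing step in 100 mM CaCl₂ shows whether the sensor responds, and your vehicle runs separate the effect of the hormone from that of changing solutions.

Book the confocal and run the schedule as written. Compare ABA with vehicle within each watering group, and then compare those responses between the droughted and well-watered plants.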